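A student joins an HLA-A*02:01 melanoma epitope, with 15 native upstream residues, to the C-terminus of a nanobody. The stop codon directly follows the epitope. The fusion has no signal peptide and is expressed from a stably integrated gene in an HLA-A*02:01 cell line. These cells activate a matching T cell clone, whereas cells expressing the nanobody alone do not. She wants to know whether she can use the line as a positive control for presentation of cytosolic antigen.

**1. When does a fusion ending at its epitope give misleading T cell activation?**

It misleads when the protein is added to cultured cells and presentation is taken as proof that it reached the cytosol. An N-extended epitope with a finished C-terminus can load surface MHC-I from outside, even while attached to its carrier. Delivery assays therefore need about 13–16 native downstream residues, which block that loading and make presentation depend on a proteasomal cut.

**2. Does that concern apply to this line?**

It does not, because the cells make the fusion themselves. Without a signal peptide, it is translated in the cytosol and is not directed for secretion. Nobody is bathing the cells in purified protein, and there is no entry step whose efficiency could be overstated.

**3. What should she do next?**

She should keep the construct and use the line as planned. In each assay, she can measure interferon-gamma alongside the nanobody-only cells and cells pulsed with minimal peptide. The ordinary interpretation holds: the line presents an epitope made in its own cytosol.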